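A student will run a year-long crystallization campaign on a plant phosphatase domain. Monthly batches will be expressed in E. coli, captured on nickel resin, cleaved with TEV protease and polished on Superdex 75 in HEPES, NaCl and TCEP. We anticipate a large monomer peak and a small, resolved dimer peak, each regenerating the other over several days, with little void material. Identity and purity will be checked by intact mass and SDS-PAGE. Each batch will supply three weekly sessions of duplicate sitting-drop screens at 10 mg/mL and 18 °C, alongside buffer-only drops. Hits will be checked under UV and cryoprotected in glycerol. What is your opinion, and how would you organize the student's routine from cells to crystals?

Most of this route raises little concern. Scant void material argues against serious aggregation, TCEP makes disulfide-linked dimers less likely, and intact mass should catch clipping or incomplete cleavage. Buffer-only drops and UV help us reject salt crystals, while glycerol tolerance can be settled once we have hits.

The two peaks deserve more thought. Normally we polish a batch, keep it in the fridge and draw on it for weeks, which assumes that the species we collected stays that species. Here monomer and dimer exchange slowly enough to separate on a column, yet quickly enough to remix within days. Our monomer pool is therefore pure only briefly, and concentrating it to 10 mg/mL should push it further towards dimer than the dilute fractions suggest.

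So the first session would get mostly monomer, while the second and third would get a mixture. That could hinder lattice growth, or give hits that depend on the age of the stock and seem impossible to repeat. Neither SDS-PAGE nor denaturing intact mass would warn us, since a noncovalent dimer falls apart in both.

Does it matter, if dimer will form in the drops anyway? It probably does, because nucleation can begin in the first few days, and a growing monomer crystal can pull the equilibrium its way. Yet why assume that the crystal will be made of monomer? The same argument holds for the dimer, which offers different lattice contacts and stays distinct long enough to nucleate. We effectively have two samples, possibly only one of which crystallizes, and peak height cannot tell us which. Discarding the small peak every month risks discarding the useful one.

Supply is the obstacle, but slow exchange can help us. Concentrated protein left for a few days should move towards dimer, so waiting is useful before the column, although it spoils the pools afterwards.

I would express, capture and cleave monthly, with two changes. We keep the cleaved stock at several mg/mL and 4 °C, allowing about three days before the first session, and polish a third on each screening morning, watching for aggregation or clipping. We then collect both peaks without the valley and immediately set the same screens for each at 10 mg/mL.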